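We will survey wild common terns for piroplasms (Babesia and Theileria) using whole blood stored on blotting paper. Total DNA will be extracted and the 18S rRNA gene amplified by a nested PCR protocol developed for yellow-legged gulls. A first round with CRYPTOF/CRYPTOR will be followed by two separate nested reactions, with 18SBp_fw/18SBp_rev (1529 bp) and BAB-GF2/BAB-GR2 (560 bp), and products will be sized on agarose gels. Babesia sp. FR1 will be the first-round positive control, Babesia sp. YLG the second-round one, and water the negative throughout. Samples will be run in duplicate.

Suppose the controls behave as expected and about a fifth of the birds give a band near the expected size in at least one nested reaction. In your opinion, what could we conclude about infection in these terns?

The controls show that the reactions work and the reagents are clean, but none tests what the primers do with uninfected tern blood. That matters because avian red cells are nucleated, so host DNA vastly outweighs any parasite DNA, and 18S is conserved across birds, fungi and other blood protists. Two rounds of PCR can turn weak off-target priming into a convincing band, even in duplicate and in only some birds. A gel cannot distinguish similarly sized products, and specificity in gulls need not carry over. We could therefore conclude only that about a fifth of the terns are candidates. Infection, and any prevalence estimate, must await sequencing of the bands.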